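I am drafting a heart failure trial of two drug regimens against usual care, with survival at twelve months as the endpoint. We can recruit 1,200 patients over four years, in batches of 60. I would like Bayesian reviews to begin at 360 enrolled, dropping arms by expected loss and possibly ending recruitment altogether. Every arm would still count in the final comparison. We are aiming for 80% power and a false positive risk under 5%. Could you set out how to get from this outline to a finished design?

Choose your first review by simulating the full trial with dropping switched on, and move it later if false positives exceed your limit. A calculation for 1,200 patients analysed once is insufficient. In a simulated three-arm design with a binary response, expected-loss dropping raises familywise type I error with no change in total size or final rule. Whether it does so with delayed survival outcomes is an open question that these steps will answer for your trial.

1. Simulate the single-stage trial at 1,200 patients. Require type I error below 5% and type II error below 20%, revising the size or superiority margin if needed.

2. Add your recruitment rate and the twelve-month wait. Each simulated review must use only the outcomes available on that date, which will be far fewer than the number enrolled.

3. Give all arms the usual-care survival rate and run at least 5,000 trials, with dropping allowed from 360 enrolled. Calculate the fraction declaring either regimen superior. Near 5%, its standard error is about 0.3 percentage points, so run more if the result is borderline.

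4. Keep 360 if that fraction is below 5%. Otherwise try 420, then 480, and continue with the total fixed until it passes. This is the central adjustment, and its price is that more patients enrol before you can adapt. Passing may still leave error above the single-stage level.

5. Confirm power at that schedule using the smallest survival benefit you need to detect.

6. Now set the stopping threshold, meaning the expected improvement in the probability of a correct decision that would justify 60 more patients. Doing this last is practical, though it has not been shown to be the best order. Replay stored null and alternative trials over a grid of values, and select the largest meeting both error targets.

7. Validate on 5,000 fresh trials per scenario, because the tuning runs may flatter the value they selected.

When both targets hold in those fresh runs, write that first review and threshold into the protocol.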